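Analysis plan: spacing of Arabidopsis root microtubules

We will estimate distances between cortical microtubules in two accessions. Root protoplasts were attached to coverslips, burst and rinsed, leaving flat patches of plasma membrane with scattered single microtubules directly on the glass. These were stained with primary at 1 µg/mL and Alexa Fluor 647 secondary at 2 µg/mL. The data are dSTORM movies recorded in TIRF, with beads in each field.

Each localization comes from fitting one blink against its background. In intact roots, walls force deeper illumination, and defocused dye and crowded blinks can require cutting the secondary to around 0.04-0.1 µg/mL, although support is limited and varies between labs. Our patches lie on the glass without walls, overlying tissue or dense bundles, so that reason to dilute is absent. We will retain the standard staining, confirm that raw blinks are isolated and filaments continuous, fit single emitters, correct drift, and compare spacing between accessions.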